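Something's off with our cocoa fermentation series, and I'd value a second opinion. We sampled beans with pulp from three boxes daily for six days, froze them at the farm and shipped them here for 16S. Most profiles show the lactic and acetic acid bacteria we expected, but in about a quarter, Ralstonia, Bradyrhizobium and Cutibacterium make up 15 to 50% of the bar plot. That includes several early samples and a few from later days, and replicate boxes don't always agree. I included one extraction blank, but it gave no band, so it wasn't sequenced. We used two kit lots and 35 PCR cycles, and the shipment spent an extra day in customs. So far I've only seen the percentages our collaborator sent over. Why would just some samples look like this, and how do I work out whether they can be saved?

This looks like background contamination showing through in samples with little amplifiable bacterial DNA. Ralstonia and Bradyrhizobium are classic reagent contaminants, Cutibacterium comes from skin, and 35 cycles will bring all three up. Early samples are vulnerable because bacteria are still scarce. Later ones should be loaded, so there I'd suspect poor extraction or inhibition by polyphenols and pectin. One kit lot may also be dirtier. The customs delay is less likely, since thawing would favour fermenters rather than this trio, and a blank without a band can still yield reads.

Ask your collaborator for the raw counts, including chloroplast and mitochondrial reads, plus DNA and library concentrations. A sample that was mostly cocoa DNA may have only a few hundred bacterial reads behind its bar. Plot contaminant share against library concentration, marking kit lot, extraction batch and day. A rise as concentration falls supports low input, while grouping by lot or batch points to the source.

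Then run 16S qPCR on the odd samples, some good ones and the blank, both neat and diluted tenfold. Dilution should delay the signal by about 3.3 cycles, so a much smaller shift means inhibition. A late signal near the blank's means too little template, though cocoa organelles can inflate the count. Sequence that blank if you still have it, with fresh blanks from both lots.

Many samples can probably be saved. Identify contaminant variants with decontam and the blanks, remove them, and keep samples that retain a few thousand bacterial reads and sit well above background. Review the removal list by eye, because real fermenters can leak into blanks, and check that your conclusions hold with and without the affected samples.

For the rest, clean up or dilute inhibited extracts, or re-extract from a pelleted pulp wash using bead beating and inhibitor removal. Aim for 25 to 30 cycles, with a blank per batch and a few good samples for comparison. Report any early samples that still resemble blanks as below detection.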